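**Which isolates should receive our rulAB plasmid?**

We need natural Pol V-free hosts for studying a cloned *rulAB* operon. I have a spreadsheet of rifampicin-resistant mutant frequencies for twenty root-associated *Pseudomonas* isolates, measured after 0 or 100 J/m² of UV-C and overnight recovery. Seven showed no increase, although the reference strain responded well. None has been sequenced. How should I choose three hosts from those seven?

**Best answer**

Most people would take the three with induction closest to one and start transforming. That could give you hosts that already carry Pol V, because a negative at 100 J/m² is poor evidence that it is missing.

An isolate that looks unresponsive at that dose can show severalfold to tens-of-fold induction at a much smaller one. Excessive killing is the likely reason: dead cells yield no mutants, and recovery overnight masks how many died. Your shortlist may therefore just be a list of sensitive isolates. Sensitivity does not establish absence either, since strains with several *rulAB* operons can be easily killed. A tolerant reference strain would not warn you of any of this.

Retest all seven before choosing.

1. Grow independent cultures to mid-exponential phase and expose portions to 0, 2, 5, 10, 20 and 100 J/m². Use the same medium, cell density and depth so that shielding stays constant. Treat known Pol V-positive and Pol V-negative strains identically.
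2. Sample each suspension at once. Survival is its viable count divided by that of the unexposed portion.
3. Recover overnight in the dark, then determine mutant frequency as resistant cells per viable cell.
4. Calculate induction as the median exposed frequency over the median unexposed frequency. Compare them with a rank-based test, correcting for multiple comparisons.
5. Add smaller doses if the lowest gives the peak response or poor survival. If there is no killing anywhere, inspect the lamp and shielding.

The supporting evidence covers only a handful of strains and fixes no best dose, so read each isolate's whole curve.

Then sequence your candidates and look for *rulAB*, its relatives and *imuC*. Modest induction can occur without Pol V, so a weak responder may still suit you. Assigning any native response to a polymerase needs genetic evidence, ideally deletion and complementation.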